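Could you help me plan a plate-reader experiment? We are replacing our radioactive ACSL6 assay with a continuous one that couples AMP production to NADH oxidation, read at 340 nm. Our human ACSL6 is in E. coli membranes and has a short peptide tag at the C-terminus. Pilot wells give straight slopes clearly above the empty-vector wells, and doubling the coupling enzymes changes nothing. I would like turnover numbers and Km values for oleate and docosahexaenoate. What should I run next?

Start with the construct, because it could matter more than any plate setting. A short C-terminal tag can reduce ACSL6 activity per molecule by roughly an order of magnitude compared with an N-terminal tag. Your reader would faithfully record straight slopes from that weakened enzyme, and your radioactive assay would agree.

1. **Reclone.** Encode a start codon, six histidines, a short linker and full-length ACSL6. Stop immediately after the last native residue. Keep the N-terminal segment, since removing it can alter the kinetics.

2. **Make four membrane preparations.** Use the new construct, your current one, untagged ACSL6 and empty vector. Do not co-express them, because the C-terminally tagged protein can suppress active enzyme, probably through mixed dimers.

3. **Measure the enzyme.** Use one calibrated blot with an antibody against ACSL6 itself. Include both the monomer near 70 kDa and the dimer near 140 kDa.

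4. **Set the conditions.** Hold Triton X-100 near 0.1 mM, since 1 mM costs about half the activity. Titrate ATP within 1–20 mM, as much higher levels can inhibit. Repeat your coupling-enzyme check with the fastest preparation.

5. **Collect initial rates.** Run each fatty acid series with all four preparations on the same plate, staying below 20% conversion. Convert slopes using an NADH calibration. With the usual myokinase, pyruvate kinase and lactate dehydrogenase system, two NADH are consumed per acyl-CoA.

6. **Fit each construct.** Calculate (sample rate − empty-vector rate) / moles of ACSL6, then fit the maximal turnover and Km for each substrate.

7. **Choose what to report.** Use the N-terminally tagged values if they match the untagged ones. Otherwise, use the untagged values. Check tag positions before treating any published numbers as native benchmarks.

The tenfold estimate has a slim basis, and other groups' findings are mixed. It may differ with your tag or substrate, and it could reflect Vmax, Km or both. Let this plate test it, and do not rescale your pilot data.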